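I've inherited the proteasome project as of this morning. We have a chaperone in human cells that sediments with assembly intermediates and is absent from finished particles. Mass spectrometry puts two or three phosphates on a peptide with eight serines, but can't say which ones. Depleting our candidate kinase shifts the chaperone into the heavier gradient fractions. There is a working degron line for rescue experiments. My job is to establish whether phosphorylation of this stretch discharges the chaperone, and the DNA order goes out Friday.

My instinct is to order 8A and wait. What would a normal result tell me, though? Either the phosphates don't matter, or eight substitutions have weakened the contact so much that the chaperone does its work and slips away without them. I couldn't tell which. A smaller change might remove the signal and preserve the contact, so the subsets have to be in Friday's order, and I'll test them whatever 8A does.

I'll align orthologues, mark matches to the kinase motif and recheck the spectra for any localised site. The best candidates, mutated together, are my priority construct. Around that I want overlapping pairs, the same set extended by one adjacent serine, and the complementary set, which asks whether the other serines help binding. If nothing stands out, I'll use serines one to four, three to six and five to eight. I also need glutamates at the priority positions. 8A stays, since the sites could really be redundant.

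Every line gets a growth curve and a gradient, beside wild-type rescue and empty vector if those cells survive. I'll rank by retained chaperone and ignore the number of alanines. For the top mutant I expect stalled proteasome maturation, possibly inhibition of normal cells on overexpression, and relief with the matching glutamates. A failed mimic wouldn't settle much. If everything is marginal, I'll combine the subsets with a weak allele of a neighbouring subunit involved in evicting the chaperone.

Then I'll run purified kinase on the subsets and 8A. Less labelling together with healthier cells would suggest that 8A escapes regulation. I can test that with a salt series on isolated intermediates, or by seeing whether 8A still exits after kinase depletion.

I don't know how often this happens. Support comes from a single protein, and the binding explanation is unmeasured. I'd worry less if our stretch faced away from the particle, but we have no structure.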